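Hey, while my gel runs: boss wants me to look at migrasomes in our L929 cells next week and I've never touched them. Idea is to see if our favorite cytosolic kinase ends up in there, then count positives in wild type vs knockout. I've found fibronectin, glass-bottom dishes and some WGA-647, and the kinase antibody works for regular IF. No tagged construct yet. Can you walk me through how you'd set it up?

Start with a wild-type pilot. Coat dishes with 10 µg/mL fibronectin for an hour at 37 °C, seed at 20% confluence and leave 12 to 16 hours. Add 1 µg/mL WGA for 10 minutes and image live by confocal, looking for 0.5 to 3 µm bulbs on retraction fibers.

Fix in warm 4% PFA, stain using 0.05% saponin and pipette gently, because the fibers tear easily and even dilute detergent can strip fixed vesicles. Revisit the same fields, and if migrasomes vanish, add 0.05% glutaraldehyde to the fix or permeabilize with 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature (unproven for migrasomes, so check retention and signal).

Then score migrasomes per cell live, since staining can undercount them, and percent kinase-positive after staining, blinded, for about 30 cells per genotype in three experiments. If the knockout is of the kinase itself, use it to set your positivity threshold. WGA isn't specific, so confirm with integrin α5 or, later, TSPAN4-GFP.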